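In human and mouse pancreatic stellate cells, the photoinitiator LAP plus 405 nm light stops proliferation and kills cells at doses used to set gelatin methacryloyl (GelMA) gels. Reading round cells in these gels as quiescent or confined can therefore miss extensive death.

The damage needs LAP and light together and occurs even without gel, where just 0.1 mg/mL LAP with 330 mJ/cm² stops growth. Radicals formed during curing are the likely cause, though longer-lived products of irradiated LAP could be responsible.

Pretreat stellate cells with the antioxidant N-acetylcysteine (NAC):

1. Prepare 1 M NAC (163 mg/mL) in water, adjusted to pH 7 with sodium hydroxide.
2. Incubate cells for two hours at 37 °C in medium with 5 mM NAC, which restores growth better than 25 mM.
3. Wash three times with phosphate-buffered saline, then detach and pellet.
4. Resuspend at one million cells/mL in complete medium containing 10% GelMA and 0.1 mg/mL LAP (0.01% w/v).
5. Cure promptly at 5.5 mW/cm² for 120 seconds (660 mJ/cm²), then culture in ordinary medium.

The gels still set, survival improves, and cells become star-shaped and form networks within a week. Expect some death: without gel, pretreatment raises day 7 viability of human cells from about half to about 70%. Benefit beyond a week isn't established.

Whether other cells, such as hepatic stellate cells or primary fibroblasts, need protection isn't established, nor is the effect in other radical-cured formulations, so check those first. The recipe is workable for pancreatic cancer-associated fibroblasts, though not known to beat direct embedding.

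Skip pretreatment for collagen, Matrigel or calcium-set alginate, and for cells seeded onto cured, thoroughly washed GelMA. Patient-derived pancreatic tumor organoids also grow in this formulation without pretreatment when embedded and cultured in their usual medium containing 1.25 mM NAC and B27 supplement. Check them if your medium lacks these antioxidants.

To check, embed cells with and without pretreatment, and stain for live and dead cells on days 1 and 7. Compare cell number and shape too, because damaged cells can stay alive without growing.

If both groups fare poorly, compare no exposure, light alone, LAP alone and both together without gel. If only the combination harms cells, try prompt washing, gentler curing or a gel set without light, then recheck. Normal survival and growth in all four point to the gel or handling.

If NAC improves survival, growth or spreading, keep it and confirm the cell behavior you plan to study. If both groups do equally well, skip it.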